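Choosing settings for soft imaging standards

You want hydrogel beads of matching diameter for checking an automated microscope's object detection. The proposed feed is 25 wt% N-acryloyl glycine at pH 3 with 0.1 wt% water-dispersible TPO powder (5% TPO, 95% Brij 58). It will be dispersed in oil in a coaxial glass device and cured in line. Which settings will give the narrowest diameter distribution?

Correct the feed first. That powder loading suits films, but it spreads bead diameters to a coefficient of variation above 50%, so flow tuning is the wrong place to begin.

Reduce the powder to 0.001 wt%, and use 60 µL/h for the feed and 2400–3600 µL/h for the oil. The variation then comes to roughly 5%, and some 20 minutes of UV still converts over 90% of the monomer. If debris suggests an unfinished cure, hold the loading where it is and increase the time under the lamp first.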